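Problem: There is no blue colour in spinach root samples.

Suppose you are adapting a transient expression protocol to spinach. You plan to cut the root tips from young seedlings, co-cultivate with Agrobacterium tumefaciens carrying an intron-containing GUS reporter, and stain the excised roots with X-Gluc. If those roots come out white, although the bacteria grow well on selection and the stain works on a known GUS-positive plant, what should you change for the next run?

Most people would start by rechecking the plasmid or adding more bacteria. Hold off, because you have so far examined only one organ, and the one you wounded need not be the one that expresses.

Ice plant shows how this can mislead. In its three- to five-day-old seedlings, co-cultivated with strain EHA105 carrying pBISN1, cutting off the root tip raises the fraction that stain for GUS. Even so, no stain appears in the roots. It appears mainly in the cotyledons and less frequently in the hypocotyl. Someone keeping only the roots would throw away the evidence of success and start repairing a construct that works.

That distribution is not established for spinach, so find out where your own seedlings express.

1. Infect one batch with the same strain, construct, wound and co-cultivation as before. Keeping these fixed lets you see whether sampling explains the blank result.
2. Use seedlings of the age you intend for the real experiment. Age matters in ice plant, where seedlings wounded and infected at seven days seldom stain, and then only in the hypocotyl.
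3. After washing and recovery, keep the entire seedling. Cut the batch into separate pools of cotyledons, hypocotyls and roots. This is the most important change.
4. Put equal amounts of each pool through your intended staining procedure, with the same solution and incubation time. Clear green tissue in ethanol so that chlorophyll does not hide the colour.
5. Keep using the intron-containing reporter. Residual bacteria cannot splice its transcript, so they cannot give you a misleading blue signal.
6. Compare the pools, looking at the cotyledons first, and identify the one with the strongest staining.

If either shoot organ is blue, the construct is being delivered and expressed, however white the roots remain. Leave the plasmid as it is and collect the best-staining organ from then on.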